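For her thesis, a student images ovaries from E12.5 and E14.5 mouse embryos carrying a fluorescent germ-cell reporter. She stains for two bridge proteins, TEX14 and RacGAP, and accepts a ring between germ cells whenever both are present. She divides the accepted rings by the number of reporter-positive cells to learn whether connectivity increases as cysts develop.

Her rule requires TEX14 at E12.5, when many bridges have not yet acquired it.

**How does this distort the comparison?** TEX14 marks about half of bridges then, but about 90% at E14.5, so constant connectivity would seem to nearly double.

**What should she count?** She should hide TEX14, count all RacGAP rings joining two germ cells and divide by germ-cell number.

**How should she use TEX14?** She should report the fraction of those bridges with partial or complete labeling as maturity, measuring it at each age because existing estimates are limited.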